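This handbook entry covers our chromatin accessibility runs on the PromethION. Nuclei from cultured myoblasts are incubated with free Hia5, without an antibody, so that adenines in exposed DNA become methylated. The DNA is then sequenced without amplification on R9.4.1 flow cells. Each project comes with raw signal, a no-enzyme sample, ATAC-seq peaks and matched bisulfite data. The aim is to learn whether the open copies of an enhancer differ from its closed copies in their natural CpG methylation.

1. Basecall with Guppy's standard high-accuracy model and align with minimap2, because the callers compare raw signal with a reference.

2. **Take CpG calls from Nanopolish or nanoHiMe.** This choice matters most. Megalodon's all-context model offers both marks together, but on DNA rich in 6mA its CpG calls can be little better than guesses. Open copies would therefore be measured worse than closed ones. The two hidden Markov model callers tolerate the altered current, although Nanopolish does not model 6mA at all. For Nanopolish, run `nanopolish index` and then `nanopolish call-methylation`.

3. Classify each call by its log-likelihood ratio, LLR = ln[P(signal | methylated) / P(signal | unmethylated)]. Use LLR ≥ 1.5 for methylated and LLR ≤ −1.5 for unmethylated. Omit the remainder from fractions because they are ambiguous. Clustered CpGs receive one shared call.

4. Score 6mA separately in windows of roughly 50 bp, as accuracy suffers in smaller ones. Prefer nanoHiMe, which gives no single-adenine resolution, or average Megalodon's adenine probabilities across each window.

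5. Try a range of cutoffs, beginning at a strict LLR of 32 for nanoHiMe. Compare the fraction of positive windows within peaks between treated and control samples, and balance that ratio against sensitivity. Antibody experiments use IgG for this purpose, whereas here the no-enzyme sample supplies the background.

6. Merge the outputs on read identifier and position, so that each molecule carries both measurements.

7. Compute correlations and mean signed differences against bisulfite values for labelled and unlabelled regions separately, because pooling can conceal local errors. Agreement also depends on depth.

8. Validate any change of software or chemistry. Support for this procedure comes only from nanoHiMe's developers and does not extend to R10, Dorado, Remora or CpG-specific neural models. Sequence amplified DNA given no enzyme, M.SssI, Hia5 or both, and see whether 6mA lowers CpG accuracy.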